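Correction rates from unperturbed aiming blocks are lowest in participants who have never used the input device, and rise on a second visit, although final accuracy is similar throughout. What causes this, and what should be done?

Most likely, novices are still learning the device's mapping. Their large, same-sign early errors dominate the regression and lower the rate, even when later correction and accuracy are unchanged. Alternatively, they may really correct less.

1. Refit on each session's steady state. Take the robust mean of the last ten signed errors, extend backward one trial at a time, and keep the window with the narrowest 95% confidence interval. There, robustly regress error change on error, with an intercept, and negate the slope. If the gap closes, early learning explains it.

2. This rule can pick unsettled or very short windows, so plot the errors, confirm they're flat near zero, and check that starting later gives similar rates.

3. Give everyone practice until performance plateaus, perhaps 100 to 200 trials, with fixed device gain and pointer acceleration off.

4. In separate blocks, regress the next adjustment on small random feedback shifts, since unperturbed blocks confound correction with noise and drift. This is a different rate, but a gap here is probably real.

For existing data, compare steady-state rates within visit, with device experience as a covariate.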